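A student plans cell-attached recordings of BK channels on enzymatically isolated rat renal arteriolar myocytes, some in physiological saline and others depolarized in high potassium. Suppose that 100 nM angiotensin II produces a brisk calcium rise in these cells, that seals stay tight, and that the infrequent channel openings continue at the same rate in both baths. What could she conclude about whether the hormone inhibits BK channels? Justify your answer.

Model answer: Digestion of the receptors during isolation is the obvious concern, but the calcium response shows that they work.

More important is that a lightly driven system is being used to judge what can happen under a strong drive. Some behavior emerges only under load. Molecular bonds joining two membranes can seem immobile when only thermal motion acts on them, yet slide aside when a water blister stretches them.

The mechanism here is different, and the absent load is sustained high calcium. Without it there are few openings to lose, and the hormone's own calcium signal favors opening just as inhibition sets in. Depolarization doesn't remove that conflict. She can conclude only that there is no detectable net change, and reporting "no inhibition" would miss a strong effect.

She should first fix calcium at a high level with 1 µM ionomycin in physiological saline containing 1.8 mM CaCl2, then add the hormone while maintaining ionomycin. Activity now starts high enough to fall, and the hormone adds no further calcium. Removing calcium is a poor substitute, because the pathway's phospholipase A2 may stop working. She should record each period until successive segments agree, and compare the decline with that in cells given ionomycin plus vehicle.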